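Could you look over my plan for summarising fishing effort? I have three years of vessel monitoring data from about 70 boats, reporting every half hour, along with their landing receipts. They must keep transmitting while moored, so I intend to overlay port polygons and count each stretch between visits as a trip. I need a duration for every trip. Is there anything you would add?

Yes, recover the visits that went unrecorded. Even under that rule, roughly one trip in eight may lack an in-port endpoint, so polygons merge or mistime trips, and flags repair nothing. For each gap, subtract the time needed to steam into port and back out. Split where the boat vanished inbound and reappeared outbound with time left to stop, tuning thresholds per port on known trips. Corroborate with receipts. Then set arrival to the last position's time plus distance to dock divided by speed, and work backwards likewise for departure.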